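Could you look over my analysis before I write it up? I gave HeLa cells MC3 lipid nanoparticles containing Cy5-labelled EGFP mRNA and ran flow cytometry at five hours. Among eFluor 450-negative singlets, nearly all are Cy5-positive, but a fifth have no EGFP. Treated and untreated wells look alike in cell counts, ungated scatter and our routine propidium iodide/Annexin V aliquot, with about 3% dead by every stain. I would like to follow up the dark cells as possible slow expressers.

Keep your gates, and report that fifth as live cells that carry particles but have no detectable EGFP at five hours.

This reading becomes unsafe when the particles injure part of the culture. Injured cells drop in forward scatter, retain almost the usual particle signal and make hardly any reporter. Because eFluor 450 can pass about half of them, they can resemble slow expressers, although propidium iodide and Annexin V reveal them. Your treatment left scatter unchanged and your stains agree, so ordinary gating is sufficient.

For the follow-up, harvest matched wells at several later times, with untreated controls to set the Cy5 and EGFP thresholds. Remove debris, doublets and dye-positive events, then record the percentage positive and median intensity in both channels. Keep your routine viability aliquot and cell counts at each harvest. If the dark fraction shrinks without cell loss, delay is a reasonable explanation. If it persists, poor endosomal escape is one candidate, which would need its own assay.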